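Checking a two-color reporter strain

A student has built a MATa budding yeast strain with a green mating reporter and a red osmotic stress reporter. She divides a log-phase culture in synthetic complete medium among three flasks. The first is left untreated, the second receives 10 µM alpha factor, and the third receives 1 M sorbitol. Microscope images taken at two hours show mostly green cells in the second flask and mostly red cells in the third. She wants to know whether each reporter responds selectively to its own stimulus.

Most people would begin by comparing each treated flask with the untreated one in both channels, and that is the right approach here.

Red-only cells do need a second look when yeast receive sorbitol and pheromone together. Two hours in 1 M sorbitol with 10 µM alpha factor can kill about a third of the cells. Dead cells stop making reporter and can fluoresce red, so they resemble cells that have activated only one pathway. Such experiments are better done with 0.75 M KCl, which kills far fewer, and with a viability stain on the combined treatment.

In this experiment, however, the two stimuli went into different flasks. No cell met both, and sorbitol alone is normally well tolerated. The student can keep her osmolyte and analyze the images as usual.

1. Confirm that illumination and exposure were the same for all three flasks, and that the bright cells do not saturate the camera.
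2. Outline several hundred cells per flask in the transmitted-light images, so that selection does not depend on reporter brightness. Apply the usual exclusions for debris and poor focus.
3. Measure mean red and green intensity in each cell, and subtract the local background.
4. Subtract the autofluorescence of reporter-free cells treated in the same way, and correct any bleed-through using single-color controls.
5. For each reporter, calculate induction as the treated median minus the untreated median. Plot the distributions too, since a median can hide nonresponders.
6. Repeat with independent cultures, and compare each reporter's response to its own stimulus with its response to the other.

If green rises only with alpha factor and red rises only with sorbitol, the reporters are selective at these doses. The red cells in the third flask can be read as showing an ordinary osmotic response.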